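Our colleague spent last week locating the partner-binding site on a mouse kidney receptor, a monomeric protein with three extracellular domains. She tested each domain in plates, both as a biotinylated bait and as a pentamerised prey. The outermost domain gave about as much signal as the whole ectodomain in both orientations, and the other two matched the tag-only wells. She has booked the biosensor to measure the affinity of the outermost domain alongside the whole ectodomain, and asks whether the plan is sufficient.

She should go ahead and confirm the hit as planned. Plate negatives become suspect when a homodimeric receptor has been cut up and its binding disappears. Splitting can disrupt the dimer, pentamerisation need not restore it, and a domain that fails in both orientations may still bind by surface plasmon resonance. Her receptor is a monomer, so there was no dimer to lose, and one fragment already accounts for the plate signal.

For the booked run, she can capture about 150 response units of tag-only reference and molar equivalents of the outermost domain and whole ectodomain. She should inject freshly gel-filtered monomeric partner over roughly 0.1 to 10 times the intact KD, then fit the reference-subtracted plateaus to R = Rmax × C / (KD + C), with C as partner concentration.

If binding is specific and saturable, and the two affinities agree across independent preparations, she can place the main site in the outermost domain. The other two can be reported as showing no detectable binding in the plate assay.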